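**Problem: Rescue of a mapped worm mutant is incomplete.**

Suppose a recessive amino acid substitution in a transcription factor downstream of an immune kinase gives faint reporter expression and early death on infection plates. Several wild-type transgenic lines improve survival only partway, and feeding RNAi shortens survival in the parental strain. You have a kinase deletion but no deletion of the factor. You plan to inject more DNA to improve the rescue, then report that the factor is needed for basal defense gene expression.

Postpone the injections. Better rescue would confirm the gene without classifying the allele. A protein that actively represses its targets can be recessive, partly rescuable and mimicked by RNAi in survival assays, as C. elegans ATF-7 P58S is.

1. Feed RNAi or empty vector to mutant and parental L4 animals. Score the progeny for reporter expression and survival separately. Treating the mutant is the most important step.

2. If its reporter recovers, conclude that the mutant product causes the defect, even if survival improves only partly. If nothing changes, measure depletion, and repeat the experiment if it was poor.

3. Obtain two independent nulls. If knockdown restored the reporter, one option is to mutagenize the mutant and screen roughly 20,000 haploid genomes for restored expression, which may yield an intragenic suppressor. Confirm that candidates are nulls. If the reporter stayed faint, make deletions directly.

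4. Compare missense homozygotes and missense/null animals with null homozygotes. Include wild type and each allele over wild type. A simple loss should be no worse than the null.

5. Measure endogenous targets in nulls and wild type with and without infection. One setup uses L4 animals exposed for 4 hours at 25°C, beside E. coli controls. If induction is lost, the factor has a positive role. If basal expression is normal, drop your proposed claim, but do not rule out repression.

6. Combine a null with your kinase deletion. If basal expression returns, and adding back the wild-type factor lowers it again, the normal factor represses in the absence of the kinase.

Keep the same infection challenge across these comparisons, since a null's survival defect can vary with the challenge. Report a gain of function if knockdown reverts the mutant and it is worse than the nulls. Report a loss if verified knockdown does not revert it and it is no worse than the nulls. Otherwise, leave it unclassified.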